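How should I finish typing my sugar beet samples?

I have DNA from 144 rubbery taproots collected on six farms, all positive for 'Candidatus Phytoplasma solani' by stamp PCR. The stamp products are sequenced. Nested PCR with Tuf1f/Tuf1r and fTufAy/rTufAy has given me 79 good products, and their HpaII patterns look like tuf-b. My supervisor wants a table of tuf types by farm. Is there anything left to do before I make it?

A table made now would omit nearly half your infections and could mislabel many of the rest. The standard tuf primers can miss that large a share of infected beet taproots, and HpaII does not distinguish tuf-d from tuf-b.

Your priority is the other 65 roots. Change primers before spending time on repeats or new extractions, because a second system can bring coverage close to complete.

1. Return to the original extract of every root whose band of about 940 bp was absent or very weak on 1% agarose.
2. Amplify with fusAF1/tufBR1, then run a semi-nested round with fusAF2/tufBR1. Reasonable starting conditions are 20 ng DNA and 0.4 µM of each primer in 25 µL, with 1 µL of a 1:30 dilution carried between rounds. If you have no cycling programme, run an annealing gradient on a known positive.
3. Digest all products, including your existing 79, with HpaII at 37°C and separately with TaiI at 65°C. TaiI reveals tuf-d, which can be the majority type in sugar beet.
4. Resolve the digests on 8% polyacrylamide beside tuf-a, tuf-b and tuf-d references made with the same primers, since the two systems give different product lengths.
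5. Sequence to separate tuf-b1 from tuf-b2, starting with tuf-b roots whose stamp sequence lies in the nettle-associated tuf-a cluster.
6. Also sequence each multilocus genotype and some random roots per farm, trimming longer reads to the fTufAy/rTufAy region before alignment. Recheck tuf-d paired with any stamp genotype except STOL.

In your table, state how many roots each system typed. Keep double failures as partial genotypes, because they may carry stamp variants found nowhere else in your collection.

The evidence for this recovery is limited, the reason for the failures is unknown, and cleaning or diluting extracts is an untested alternative. Try the second system on a subset, including successful samples, before using it alone.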